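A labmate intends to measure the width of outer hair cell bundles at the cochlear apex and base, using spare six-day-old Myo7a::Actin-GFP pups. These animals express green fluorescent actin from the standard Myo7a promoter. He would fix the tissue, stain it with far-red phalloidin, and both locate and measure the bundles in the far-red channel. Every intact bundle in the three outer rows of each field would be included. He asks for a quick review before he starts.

Most people would simply trace the stained bundles and compare the two regions, and here that is the right approach.

This mouse line becomes a problem when the green signal determines which outer hair cells are seen. At six days, its promoter gives clear inner hair cell expression, but outer hair cells are faint in the apical turn, only sometimes labelled in the middle, and essentially negative in the basal turn. Someone selecting bundles by GFP would have almost no basal sample to compare.

His selection and his measurements both use phalloidin. That stain binds the filamentous actin already present in stereocilia, whether or not the cell makes the fluorescent fusion. A basal bundle with no green signal will therefore appear in his images and enter his sample just as an apical one does. He has no need to map transgene expression or to obtain a different driver.

He should proceed as proposed, measuring each bundle from one end to the other, averaging by region within each pup, and comparing apex with base.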